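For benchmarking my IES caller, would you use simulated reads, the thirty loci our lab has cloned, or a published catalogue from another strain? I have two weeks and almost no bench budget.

Use simulated reads as the main benchmark, since only they give you complete truth for precision and recall, and keep the thirty loci as an independent check.

- In week one, insert IESs at known TA sites in your MAC assembly and simulate reads with ART at 10x, 30x and 100x, varying retention from 5% to 100%. Include repeats and an IES-free control, and score exact boundaries separately from detection. Add some IES pairs separated by one or a few retained bases, which can align as one insertion and fail a TA-boundary filter. Your thirty loci may contain none.
- In week two, freeze the parameters and test the cloned loci using existing real reads. Even 30 out of 30 only supports sensitivity above roughly 90%.

Borrow realistic IES sequences from the catalogue, but don't treat it as truth, because strain differences will look like errors. Left-align calls and truth before comparing so equivalent boundaries match.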